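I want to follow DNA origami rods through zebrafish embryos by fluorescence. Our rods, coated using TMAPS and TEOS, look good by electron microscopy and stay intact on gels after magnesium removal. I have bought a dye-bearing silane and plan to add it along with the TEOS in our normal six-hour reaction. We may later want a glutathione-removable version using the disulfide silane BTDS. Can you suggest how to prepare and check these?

Your bulky dye silane would be competing with TEOS in one short reaction. TEOS probably builds the shell first, so the amount of dye added says little about how much is firmly attached.

Coat with TMAPS and TEOS as usual, purify, and then incubate with the dye silane for three days. Shorter labeling risks dye loss in medium. Process a DNA-free tube too, because fluorescent silica aggregates can pass for rods.

The competition matters even more for your removable version, where TEOS can keep a shell intact despite five times as much BTDS. Leave TEOS out entirely. Multiply rod concentration by volume and bases per rod to obtain moles of nucleobases. With rods at 50 nM, add six equivalents of TMAPS per base, then 125 of neat BTDS, and rotate for four days.

Experience varies across labs, so verify both products. Check dye retention in your medium. For BTDS rods, confirm that three hours in magnesium-free Tris-acetate-EDTA destroys them only after three hours in fresh 10 mM glutathione and a wash.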